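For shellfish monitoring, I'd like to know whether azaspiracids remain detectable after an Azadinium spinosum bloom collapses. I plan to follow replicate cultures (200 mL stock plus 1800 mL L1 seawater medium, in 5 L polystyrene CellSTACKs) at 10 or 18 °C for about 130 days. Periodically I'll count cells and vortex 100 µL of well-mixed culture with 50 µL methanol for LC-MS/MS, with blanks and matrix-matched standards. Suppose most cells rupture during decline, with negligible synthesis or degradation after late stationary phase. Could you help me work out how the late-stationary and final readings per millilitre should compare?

Let's draw three places the toxin can be: cells and debris, water, and the vessel wall. Our aliquot collects the first two, so rupture alone shouldn't change the reading. With no synthesis or degradation, we might expect a flat line.

But azaspiracids are lipophilic, and rupture exposes previously intracellular toxin to polystyrene for weeks. Could the wall hold enough to matter? Roughly, 100,000 cells per millilitre at tens of femtograms each gives several micrograms in two litres. Spread over something like a thousand square centimetres, that is only several nanograms per square centimetre, well below a monolayer. Debris will keep some suspended, but wall capacity is ample. We add methanol only after sampling, so it cannot recover that loss, and matrix-matched standards cannot correct it.

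Evaporation pushes the other way, but losing 10% of the water adds only about 11%, and we can track it by weighing.

So we should expect the final reading to be lower than the late-stationary one, possibly substantially, though probably still detectable. The size needs measuring: drain the vessels, extract the walls with methanol, and add that mass to the culture total, allowing for withdrawals. A falling reading here would not show that toxin disappears after a natural bloom.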